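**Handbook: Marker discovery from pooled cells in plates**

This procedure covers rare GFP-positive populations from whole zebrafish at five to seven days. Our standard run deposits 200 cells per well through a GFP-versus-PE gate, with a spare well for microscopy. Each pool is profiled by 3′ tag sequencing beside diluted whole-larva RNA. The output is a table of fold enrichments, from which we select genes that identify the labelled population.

Do not accept the first rows as markers, even after filtering stress genes. Each well merges its cells' RNA, and a few pancreatic cells can supply all the highest-ranking transcripts.

To see why, approximate a cell-type-exclusive gene's enrichment as (s·x + b)/(r·x + b), with s and r the type's RNA shares in pool and reference, x its expression in that type, and b the pseudocount. Only abundant transcripts get close to s/r, and digestive enzymes are exceptionally abundant.

1. **Run non-transgenic siblings with identical settings.** Their positive-event rate divided by that of transgenics estimates the autofluorescent fraction. Narrow the gate if this is substantial, because such cells can also pass the microscopy well.
2. **Examine the viscera and test a pilot pool.** Weak reporter activity would escape step 1, so image for it and run qPCR for trypsin, elastase and chymotrypsinogen. If these are enriched, cut away the viscera or add a second label. These first two steps rest on reasoning rather than testing, so confirm that enzyme enrichment falls.
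3. **Record a tissue of origin for every leading gene.** A run of one organ's products suggests co-sorting. Flag genes that follow it from well to well. Adding wells will not remove a systematic contaminant.
4. **Set the search depth from known, tissue-restricted markers.** This decides whether you reach the real candidates, which may lie a hundred or more rows down. Broadly expressed genes can be present in your cells with little enrichment.
5. **Validate across that depth by whole-mount in situ hybridization.** It reveals location, which qPCR on the pools cannot. Allow for most probes being inconclusive or staining neighbours, and check stress-like candidates before rejecting them, since some may be genuine.

Some sorts will show no digestive block. The risk should be lower with one cell per well, where contaminants can cluster separately.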